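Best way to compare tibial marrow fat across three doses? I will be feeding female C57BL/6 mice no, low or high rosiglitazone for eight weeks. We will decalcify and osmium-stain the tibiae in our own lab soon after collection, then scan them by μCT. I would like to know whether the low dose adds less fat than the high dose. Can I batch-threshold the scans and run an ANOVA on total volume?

Look at the cortex first. A tibia whose proximal wall has ruptured reads low for proximal and total fat, which could flatten your dose response. It has no detectable distal deficit, so handsome staining there is no guarantee.

With doses concealed and contrast tuned to the faint cortex, classify each bone from its proximal cross-sections. Count true breaks only, ignoring vascular canals and weak staining. List ruptures by dose and batch, split fat volumes at the tibia-fibula junction, and compare ruptured with intact bones in both regions at each dose.

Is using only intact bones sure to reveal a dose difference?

No. It keeps those low readings out, but there may be no difference, or too few bones left to detect one. If a whole dose group is ruptured, a null result settles nothing.

Ruptures are not expected with routine handling like yours, but look anyway. If there are none, run your ANOVA. Otherwise, run it on intact bones for proximal and total fat, giving regional sample sizes and the all-bones result too.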